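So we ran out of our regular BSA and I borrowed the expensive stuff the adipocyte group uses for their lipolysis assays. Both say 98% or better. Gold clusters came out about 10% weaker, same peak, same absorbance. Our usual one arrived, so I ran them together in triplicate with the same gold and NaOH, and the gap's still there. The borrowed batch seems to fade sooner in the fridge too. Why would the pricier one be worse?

My best bet is that you borrowed fatty-acid-free BSA, which gives slightly dimmer clusters that fade sooner. Lipolysis assays use it to soak up released fatty acids, and the price pays for stripping them out. The 98% describes protein purity and says nothing about bound lipid, so check both labels first.

Ordinary BSA usually carries some fatty acids, which stabilize its fold and modestly raise the clusters' quantum yield. That fits your gap in emission with the same peak and absorbance. They may make the clusters' surroundings more rigid or less polar, though that mechanism is plausible rather than certain.

To test it, add six moles of palmitic acid per mole of borrowed protein (about 62 µL of a 15 mg/mL ethanol stock per 40 mg of BSA), either before the gold or immediately after synthesis. Run both BSAs alongside with the same volume of ethanol alone, and compare emission per absorbance when fresh and after a week in the fridge. If palmitic acid closes the gap, you very likely have your answer. It may even take the borrowed BSA a little past your usual one.

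If the gap remains, suspect other processing differences, such as residual salts or oxidized thiols. Compare the pH after adding NaOH, since that is easily corrected.

If you just need good clusters, go back to your usual BSA (98% or better, not defatted), record the lot, and reserve enough to finish the project.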